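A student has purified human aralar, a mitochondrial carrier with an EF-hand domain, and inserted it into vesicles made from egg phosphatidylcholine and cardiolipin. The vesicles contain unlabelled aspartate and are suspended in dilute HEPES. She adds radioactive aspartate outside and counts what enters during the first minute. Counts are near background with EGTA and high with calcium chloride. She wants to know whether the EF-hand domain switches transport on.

Counts require both a working carrier and a vesicle that holds its contents. As a simple model, write

measured rate = N × k × f,

where N is incorporated carrier, k is its turnover rate, and f is the fraction in functional vesicles. After normalising for N,

calcium/EGTA ratio = (k_Ca/k_EGTA) × (f_Ca/f_EGTA).

Only the first factor represents regulation. With little salt present, cardiolipin headgroups rely on divalent counter-charges, so EGTA can drive f towards zero. The ratio then becomes huge even when k never changes. This destabilisation is inferred from transport controls, and a leakage assay would test it directly.

To bring the second factor to one, supply about 1.5 mM free Mg²⁺ throughout reconstitution, gel filtration, assay and washing. With 5 mM EGTA,

total Mg = free + 5 mM × free/(Kd + free),

using the apparent Kd for your pH, temperature and ionic strength. For the calcium condition, use 6 mM CaCl₂ and about 1.5 mM total magnesium, since calcium now occupies the EGTA. Readjust the pH.

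Finally, assay aralar without its EF-hand domain, and a folded mutant that cannot bind calcium. Regulation requires a wild-type ratio above one while both controls stay near one.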